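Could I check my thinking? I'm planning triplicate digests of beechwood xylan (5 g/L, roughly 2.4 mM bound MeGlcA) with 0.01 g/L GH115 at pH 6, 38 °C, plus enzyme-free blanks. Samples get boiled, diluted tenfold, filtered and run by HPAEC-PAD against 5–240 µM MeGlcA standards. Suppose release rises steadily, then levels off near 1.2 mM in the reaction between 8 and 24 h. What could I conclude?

If this experiment misled you despite clean blanks and good standards, the fault would lie either in the measured height of the plateau or in the reason you gave for it.

Could the detector create the plateau? PAD response can flatten at high concentrations, but your 1.2 mM becomes 120 µM after dilution, in the middle of your standards. Even complete release would give only about 240 µM. Compression severe enough to hide a twofold difference would be obvious in the calibration, so I would dismiss this. Losing half of a small, soluble sugar acid during brief boiling and filtration is also unlikely.

What your controls cannot see is whether the enzyme is still working late in the incubation. At 0.01 g/L and 38 °C, it could lose activity over many hours or be slowed by product. Alternatively, the remaining substituents may be poorly accessible, because of their spacing or because xylan aggregates as it loses its charged side groups. Limited access is quite plausible on polymeric xylan, but the curve alone cannot distinguish it from enzyme decay. Neither would make the measured release wrong.

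You could conclude that your GH115 removes MeGlcA from polymeric beechwood xylan and, under these conditions, releases about 1.2 mM after blank subtraction. That is roughly half the estimated bound amount, with the fraction only as accurate as your 2.4 mM figure. The early linear points also give you an initial rate. If you want to go further and call the other half resistant, split a 24 h digest and add fresh enzyme to one portion and fresh xylan to the other. No further release with fresh enzyme, together with renewed release from fresh xylan, would show that accessible sites had run out, whereas renewed release with fresh enzyme would point to insufficient remaining activity.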